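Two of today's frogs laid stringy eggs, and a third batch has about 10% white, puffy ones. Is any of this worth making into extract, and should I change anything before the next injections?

I'd discard the two stringy batches and use the third if it cleans up well. Stringy eggs usually make poor extract, and pooling them risks spoiling the good ones. Ten percent white, puffy eggs is borderline but often workable.

Keep that batch separate and remove the bad eggs with a wide-bore pipette before and after dejellying. Use fresh 2% cysteine at about pH 7.8, stop as soon as the eggs pack closely, usually around five minutes, and wash gently. Go ahead if the remainder stay evenly pigmented and you can get below a few percent bad eggs. If white ones keep appearing during the washes, give up, because the extract is likely to be apoptotic. Before using it for anything precious, test that sperm form round nuclei that stay intact for about two hours, or that the arrest holds if you are making CSF extract.

With three frogs affected on one day, check the shared conditions first. Eggs deteriorate in warm or dirty buffer, so keep frogs individually at 16 to 18 °C in freshly made 1× MMR or your usual laying buffer, and collect promptly. If freshly squeezed eggs look better than those in the tank, the buffer or the wait is the problem.

If fresh eggs are also poor, look at the frogs, which is the likelier explanation for strings. Check that they have had at least three to four months of rest, are feeding well and haven't experienced a recent move or change in water temperature or quality. Record today's results against each animal and retire those that lay badly twice running.

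I wouldn't raise the hormone dose on this evidence. A typical schedule is 50 to 100 units of PMSG three to seven days ahead, then 500 units of hCG about 16 hours before collection. Next time, use fresh hCG and include a couple of well-rested frogs from another tank. If only those lay well, investigate the original tank.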